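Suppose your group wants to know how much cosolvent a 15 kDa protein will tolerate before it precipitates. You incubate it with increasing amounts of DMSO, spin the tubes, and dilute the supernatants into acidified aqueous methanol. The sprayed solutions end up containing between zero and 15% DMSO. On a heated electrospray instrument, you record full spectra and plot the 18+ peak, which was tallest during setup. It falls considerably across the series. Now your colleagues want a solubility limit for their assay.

Before you give them a number, look to the right of that peak. Have the lower charge states grown? If so, at least some of your missing protein has simply moved along the m/z axis.

You might expect DMSO to raise charge, since it accumulates as droplets evaporate. But at around 5–15% it can do the opposite, even when acid has already unfolded the protein. Near 15%, allow for a drop of two or three charges. Compaction is the proposed reason, though that is an inference, and other instruments have given mixed results. So check yours.

Spike a known amount of protein into each final spray solvent, and record complete envelopes with unchanged source settings, flushing between them. Multiply each charge by its intensity, add the products, and divide by total intensity. That average tells you whether the envelope moved. At each DMSO level, choose the adjacent states with the largest total, and compare the supernatant with its matching standard over those states. Only a shortfall against that standard should count towards your solubility limit.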